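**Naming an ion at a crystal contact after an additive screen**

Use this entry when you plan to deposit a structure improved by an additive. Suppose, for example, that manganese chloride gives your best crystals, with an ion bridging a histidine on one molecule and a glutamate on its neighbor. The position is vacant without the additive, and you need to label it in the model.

1. Record fluorescence at about 12 keV, because a contact filled by adding manganese may hold zinc you never supplied.
2. On one crystal, collect below and above each detected metal's edge (Mn, about 6.50/6.60 keV; Zn, 9.60/9.70 keV). Confirming manganese alone leaves a mixture possible.
3. Compare anomalous maps with matching phases, resolution and scale. Look for jumps, since manganese also gives a peak at zinc's edge.
4. Label the ion as one metal if only that edge gives a jump, and as mixed if several do.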